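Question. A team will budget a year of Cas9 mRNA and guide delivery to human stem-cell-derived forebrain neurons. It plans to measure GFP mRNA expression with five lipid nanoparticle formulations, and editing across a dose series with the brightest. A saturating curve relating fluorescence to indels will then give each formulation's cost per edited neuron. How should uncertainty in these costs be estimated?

Model answer. A calibration between proxy and outcome is being made on one candidate and applied to the rest. If that relationship differs among candidates, error bars from the fit omit what may be the largest error.

Here the curve forces every dimmer formulation to have no more editing than the brightest. A good editor with weak GFP expression would look falsely expensive. In neurons, a severalfold fluorescence lead can actually reverse with Cas9 mRNA plus guide, possibly through differences in RNA packaging or release. No rising curve can represent that, so these data cannot bound the other four costs.

The team must measure editing for all five before rejecting any. Each should carry equal masses of Cas9 mRNA and one modified guide, at 125 ng total per 20,000 cells and a lower dose, in at least three wells. Costs should come from indels and survival at two weeks, and their uncertainty from repeats with fresh particles and differentiations.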